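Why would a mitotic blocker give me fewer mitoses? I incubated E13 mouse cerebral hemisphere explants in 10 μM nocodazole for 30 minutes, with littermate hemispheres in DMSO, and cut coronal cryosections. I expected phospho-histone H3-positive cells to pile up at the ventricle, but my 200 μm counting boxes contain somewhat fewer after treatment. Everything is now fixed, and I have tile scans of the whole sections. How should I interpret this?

**Best answer:** Measure the full apical length in your tile scans, and scale the treated densities by any expansion before interpreting them. At matched rostrocaudal levels, trace the ventricular contour between two anatomical landmarks, such as the cortical hem and the pallial–subpallial boundary. Then calculate:

s = treated length / littermate control length

corrected density = s × raw treated density

Alternatively, count all apical mitoses between those landmarks.

The reason is that nocodazole can leave the wall thinner and its inner surface about a quarter longer. A box of constant width then covers fewer progenitors and catches around 20% fewer mitoses, with no sign that the tissue has spread. Not every lab's results agree, so check whether your treated walls really are thinner.

Littermates vary in size, so carry the uncertainty in s into your statistics, and report s with both densities. Your deficit may largely vanish, and half an hour may be too short for an obvious pileup. If endfoot areas show equal spreading across the section plane, use s² for sections of constant thickness, which could even turn the deficit into an excess.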